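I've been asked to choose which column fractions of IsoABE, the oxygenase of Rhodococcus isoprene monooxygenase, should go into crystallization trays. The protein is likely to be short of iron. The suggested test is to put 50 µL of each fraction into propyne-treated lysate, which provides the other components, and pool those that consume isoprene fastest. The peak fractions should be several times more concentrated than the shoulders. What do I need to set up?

Equal volumes could make my richest fractions look poor. About 0.1 mg of IsoABE per mg of lysate protein restores the starting rate, whereas 0.25 gives less. Excess oxygenase may trap scarce coupling protein, or iron-free molecules may compete with active ones for partners.

I'll measure protein first and compare fractions in duplicate at 0.1 mg per mg, with matched volumes, a buffer blank and mock-treated lysate. Any weak fraction gets retested across 0.025, 0.1 and 0.25 before rejection. I'll choose the pool from those matched doses.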